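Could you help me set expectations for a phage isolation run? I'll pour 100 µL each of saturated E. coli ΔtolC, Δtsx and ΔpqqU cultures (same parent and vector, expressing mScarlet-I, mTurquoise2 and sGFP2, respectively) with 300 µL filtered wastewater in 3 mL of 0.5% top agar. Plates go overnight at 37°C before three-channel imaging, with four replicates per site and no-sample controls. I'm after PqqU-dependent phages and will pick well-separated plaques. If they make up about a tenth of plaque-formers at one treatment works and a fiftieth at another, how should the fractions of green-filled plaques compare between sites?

Let's work out who survives inside a plaque. A PqqU-dependent phage kills the red ΔtolC and cyan Δtsx cells, which both retain PqqU, and leaves the green ΔpqqU cells growing. TolC-dependent phages leave red, Tsx-dependent phages leave cyan, and phages needing none of these leave a dark hole.

Could we get green for another reason? A phage would have to kill both other strains while sparing ΔpqqU. With the same parent and vector, there is little to cause that besides the deletion, and cytoplasmic fluorescent proteins shouldn't alter adsorption. Losing TolC does disturb the envelope, but resistance from that would leave red cells. Unequal growth or brightness changes the whole lawn, so we judge each channel against the lawn beside the plaque. Some cyan signal may leak into green, but a true green plaque also loses its cyan signal, which separates the two. To erase a fivefold contrast, false greens would have to be common, and these mechanisms make that unlikely.

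Next we ask whether detection cancels between sites. A PqqU phage grows on only about two thirds of the lawn and makes a turbid plaque, but that is ample host, and the red and cyan channels still show holes. Both sites use the same lawn, and differences in total titre drop out of the fraction provided plaques remain separate. We would need one site's PqqU phages to be missed several times more often to lose the contrast, and nothing here suggests that.

So we expect about 10% green-filled plaques at the first works and 2% at the second, roughly a fivefold difference. For every 200 plaques scored, that is about twenty versus four, so a sparse plate from the second site may have none. The well-separated green plaques are good PqqU candidates to purify and spot on the parent and ΔpqqU strains separately.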